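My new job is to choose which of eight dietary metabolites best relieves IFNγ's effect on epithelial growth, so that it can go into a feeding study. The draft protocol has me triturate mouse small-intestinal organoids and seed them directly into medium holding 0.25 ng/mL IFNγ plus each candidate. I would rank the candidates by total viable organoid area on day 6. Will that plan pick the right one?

It might not. IFNγ on freshly triturated fragments can reduce how many establish, even at a dose they would tolerate later. Total area would hide that loss inside apparent growth inhibition, so my winner might merely help fragments establish. At this dose, waiting 90 minutes avoids the loss in these organoids.

I'll therefore seed in plain growth medium and add IFNγ, candidates and vehicle controls after 90 minutes. I'll keep counts and sizes separate, and rank the metabolites only if IFNγ alone still reduces growth on that schedule.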